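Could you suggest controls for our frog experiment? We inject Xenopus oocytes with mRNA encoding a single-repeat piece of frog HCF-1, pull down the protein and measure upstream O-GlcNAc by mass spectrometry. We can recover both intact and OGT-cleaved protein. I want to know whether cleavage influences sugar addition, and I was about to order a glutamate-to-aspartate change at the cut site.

Your glycoform signals build up as OGT visits the upstream region, while the repeat competes for the same enzyme. In human HCF-1, the cleavage-site glutamate loosens the repeat's hold on cofactor-loaded OGT. Even aspartate there lowers upstream glycosylation, probably by leaving OGT parked on a site it cannot cut. That would look like a need for cleavage.

Order a docking mutant as your main control. Leave the glutamate alone and put alanines at the threonines corresponding to human repeat positions 17, 19, 21 and 22. Order a complete repeat deletion too, and confirm that both remain intact.

The trapping evidence is slim, so compare binding of your frog constructs with UDP-GlcNAc present, and test whether the upstream region binds OGT unaided.

For one upstream peptide, express each glycoform as a share of all forms, unmodified included. Do this in replicate for precursor, product and each mutant. If only the aspartate version falls, blame the substitution. If the docking mutant and deletion both shift, either cleavage or recruitment could be responsible.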